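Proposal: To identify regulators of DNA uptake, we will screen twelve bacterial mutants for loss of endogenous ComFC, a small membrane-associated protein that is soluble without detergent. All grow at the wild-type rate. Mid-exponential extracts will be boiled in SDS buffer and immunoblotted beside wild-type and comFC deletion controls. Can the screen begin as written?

Review: Slow growth often confounds such screens, but these strains grow alike. What remains untested is the assumption that heated material still represents the original. Molecules differ in what they endure, so heating favours the toughest. Digests of the milk protein lactoferrin can lose much of their antibacterial power during a customary heat stop, possibly because active fragments aggregate. Here, a comparable loss could make modest expression look like none and create false hits.

On limited evidence, even soluble little ComFC can lose its entire band to boiling. First sonicate the two controls on ice with protease inhibitors. In reducing sample buffer, keep one aliquot of each at room temperature for 10–15 minutes and another at 95 °C for five. Blot them together, and screen with the treatment that gives the stronger specific band.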